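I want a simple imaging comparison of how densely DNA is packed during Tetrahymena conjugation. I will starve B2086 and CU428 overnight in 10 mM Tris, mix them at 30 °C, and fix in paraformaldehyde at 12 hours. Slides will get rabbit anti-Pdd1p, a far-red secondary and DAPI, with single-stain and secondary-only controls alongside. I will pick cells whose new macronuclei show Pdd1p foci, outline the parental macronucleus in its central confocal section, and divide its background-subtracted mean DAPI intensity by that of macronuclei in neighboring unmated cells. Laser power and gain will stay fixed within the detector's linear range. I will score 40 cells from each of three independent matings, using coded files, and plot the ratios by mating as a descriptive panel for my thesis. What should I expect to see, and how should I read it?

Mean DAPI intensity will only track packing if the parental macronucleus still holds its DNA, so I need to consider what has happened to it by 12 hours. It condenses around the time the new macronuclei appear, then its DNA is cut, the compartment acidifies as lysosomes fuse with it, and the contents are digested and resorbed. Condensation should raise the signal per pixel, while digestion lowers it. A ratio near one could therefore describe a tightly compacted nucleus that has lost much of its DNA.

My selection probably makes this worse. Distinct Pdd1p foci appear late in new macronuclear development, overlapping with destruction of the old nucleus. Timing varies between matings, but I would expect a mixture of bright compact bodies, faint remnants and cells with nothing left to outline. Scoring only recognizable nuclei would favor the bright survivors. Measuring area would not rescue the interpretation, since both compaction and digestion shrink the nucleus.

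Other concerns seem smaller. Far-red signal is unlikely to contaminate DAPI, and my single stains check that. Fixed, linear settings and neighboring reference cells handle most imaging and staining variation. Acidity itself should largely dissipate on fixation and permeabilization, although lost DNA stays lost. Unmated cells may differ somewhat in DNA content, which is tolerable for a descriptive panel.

Could digestion make the claim I actually want to draw false? I only want to describe how concentrated the DNA is in parental macronuclei still present at this stage. Losing DNA lowers that concentration, so it works against a high ratio and would not explain one. It would spoil an estimate of fold compaction, but I am not making that estimate. The Pdd1p foci serve only to stage the cells, since the new macronuclei that hold them enter neither side of my ratio.

I will therefore fix at 12 hours and image as planned, noting how many staged cells have no parental macronucleus left to outline. I expect small, bright nuclei with ratios mostly above one, and I will plot them by mating. I will read those values as qualitatively denser DNA than in unmated macronuclei, without implying more DNA in total. The legend will say that the panel covers surviving nuclei and that low values may reflect digestion.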